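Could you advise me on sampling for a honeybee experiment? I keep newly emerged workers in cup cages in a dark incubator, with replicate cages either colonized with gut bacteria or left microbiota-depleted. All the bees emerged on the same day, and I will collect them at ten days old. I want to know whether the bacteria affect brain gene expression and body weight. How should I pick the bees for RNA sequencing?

Establish each bee's behavioral state before picking any. By day 8, same-aged workers divide into nurse-like and forager-like bees, even in darkness. That divide can involve roughly ten times as many brain genes as microbiota treatment, and forager-like bees are lighter, so an uneven draw can fake or hide both effects.

Collect a random surplus, plus hive nurses and pollen foragers as references. Weigh bodies and guts, score hypopharyngeal glands blind, and freeze brains and unwashed, gutted bodies at −80°C. Extract each body in hexane for ten minutes and measure cuticular hydrocarbons by gas chromatography–mass spectrometry. Cluster their relative abundances using Euclidean distances and Ward's criterion, naming clusters from the references. Forager-like bees should average smaller glands and lower weights.

Using all collected bees, test whether treatment changes state with a binomial mixed model. If it does, choose brains randomly and report results with and without state adjustment. Otherwise, balance states across treatments by a preset rule. Fit expression ~ treatment + state + batch. Both models need cage nested in colony as random effects.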